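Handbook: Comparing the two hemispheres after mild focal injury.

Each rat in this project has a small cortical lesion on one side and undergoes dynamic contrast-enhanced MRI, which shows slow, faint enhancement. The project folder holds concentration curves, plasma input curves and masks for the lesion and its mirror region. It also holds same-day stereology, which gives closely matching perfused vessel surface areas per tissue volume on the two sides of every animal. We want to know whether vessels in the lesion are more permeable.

A comparison of Patlak slopes can mislead when regions contain different amounts of vessel surface, since the slope, PS, combines surface with permeability. Where that is possible, one reports plasma volume (vp) and contrasts with and without it, remembering that wide vessels hold extra plasma per unit surface and that adjustment can hide real leakiness. Here, stereology shows that the perfused surface matches. The ordinary paired comparison answers the question.

1. Inspect the masks and remove any cerebrospinal fluid. Fluid at the brain's surface can distort the curve from a small cortical region.
2. Average the concentration curves within each mask. Faint enhancement is noisy in single voxels, and averaging makes the fit steadier.
3. Fit the Patlak model. Plot tissue concentration divided by plasma concentration against the running integral of plasma concentration divided by plasma concentration. Use the same time window on both sides so that the slopes are comparable.
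4. Confirm that the points follow a straight line after the first pass. The model assumes that almost no contrast returns to the blood, which can fail if leakage is fast.
5. Subtract the mirror region's PS from the lesion's PS in each rat. Pairing lets every animal serve as its own control.
6. Check the differences for outliers and marked skew, then run `t.test(lesion, mirror, paired = TRUE)`. No vp covariate is needed, because there is no surface imbalance for it to stand in for.
7. Report the mean difference and its confidence interval beside the stereology. With surface equal, a higher slope can reasonably be read as higher permeability, and readers should see the basis for that reading.

Vascular findings in lesions vary between laboratories, so check the surface measurements again whenever the injury model or scanning day changes.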